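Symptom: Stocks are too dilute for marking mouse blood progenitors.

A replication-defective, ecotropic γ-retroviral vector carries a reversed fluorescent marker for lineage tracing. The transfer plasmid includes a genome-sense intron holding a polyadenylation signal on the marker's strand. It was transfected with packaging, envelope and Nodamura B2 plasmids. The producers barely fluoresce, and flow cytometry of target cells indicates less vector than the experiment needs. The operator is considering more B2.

Likely cause: B2 may itself be costing titer. The insert already stops the marker transcript before it can form double-stranded RNA with the genome, so extra suppressor has no useful work to do.

First action: Repeat production with no B2. Faint producers are normal for this design and do not justify changing the transfection.

Verification: Because the penalty has not been widely tested, prepare at least three matched pairs, substituting empty plasmid for B2 in one member of each. Read wells below 20% positive and calculate TU/mL as fraction positive × cells seeded ÷ mL applied.

If the problem persists: Look for splice sites on either side of the packaging signal, which may compete with the intron, and move to a backbone without them. Efficient splicing should give target cells the brightness of an insert-free control.

If VSV-G was substituted: Spliced particles may be transducing the producers and restoring opposing transcription. Try 20 nM bafilomycin A1 for three hours before the next-day medium change, alongside untreated controls. This partly helps lentiviral production but is unconfirmed for γ-retroviral vectors.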